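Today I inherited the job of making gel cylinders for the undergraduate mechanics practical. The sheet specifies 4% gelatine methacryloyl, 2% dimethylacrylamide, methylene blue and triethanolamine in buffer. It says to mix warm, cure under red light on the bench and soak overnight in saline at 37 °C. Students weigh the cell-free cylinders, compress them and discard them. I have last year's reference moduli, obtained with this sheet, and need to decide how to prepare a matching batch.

I'll follow the sheet as written, including the bench cure and the warm soak.

The dimethylacrylamide did make me pause. A brief exposure can set a gel while leaving the bulk of that monomer loose inside, and embedded cells tolerate it much worse at body temperature than in the cold. If I were encapsulating cells, working fast would not be enough. I would cure and wash at about 4 °C, and let them warm up only after washout.

These cylinders contain nothing alive, however, and they go straight from the test rig to waste. Cold has nothing to protect. It could also spoil my match to the reference values, because it slows the reaction, and some gelatine methacryloyl recipes end up stiffer when chilled before illumination.

So I'll reproduce last year's lamp distance, exposure, mould size and soaking time, then compress a few spare cylinders to check their moduli. Leftover monomer still matters for handling, so I'll wear suitable gloves and collect the soaking solution as chemical waste.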